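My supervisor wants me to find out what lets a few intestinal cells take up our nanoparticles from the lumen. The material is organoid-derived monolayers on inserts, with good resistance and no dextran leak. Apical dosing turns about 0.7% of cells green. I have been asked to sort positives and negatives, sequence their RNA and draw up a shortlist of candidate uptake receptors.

If those green cells are unpolarized stragglers atop the sealed layer, my shortlist will mostly describe lost polarity. The sorter cannot tell, and sampling the top would enrich them.

Before booking sequencing, I'll stain intact inserts for nuclei and ZO-1 and inspect each positive in confocal XZ and YZ views, keeping separate totals for cells sharing the junctional belt and cells above it. I'll sort only if the former clearly dominate.

Upper cells could also be real recipients since ejected, so I'll check undosed inserts, earlier harvests and apical washes. Ejection would argue for sorting sooner.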